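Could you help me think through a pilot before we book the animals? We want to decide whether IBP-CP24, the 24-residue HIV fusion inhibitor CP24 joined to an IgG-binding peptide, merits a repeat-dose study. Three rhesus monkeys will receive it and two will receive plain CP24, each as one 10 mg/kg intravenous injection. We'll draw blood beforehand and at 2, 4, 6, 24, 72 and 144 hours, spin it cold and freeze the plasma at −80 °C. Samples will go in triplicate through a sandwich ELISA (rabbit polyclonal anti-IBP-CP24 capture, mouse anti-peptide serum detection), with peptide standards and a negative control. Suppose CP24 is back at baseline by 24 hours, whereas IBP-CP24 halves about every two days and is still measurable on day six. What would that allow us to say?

My first question is whether the day-six signal represents intact drug. Polyclonal antibodies could recognise a clipped, inactive peptide, but a sandwich needs two sites on one short molecule, which excludes most small fragments. To erase the advantage over CP24, nearly all the signal from 24 hours onward would have to come from large inactive products. That is possible, but IgG binding offers a simpler explanation, since it should protect the peptide from renal filtration.

Could bound IgG hide the peptide instead? Plasma IgG is abundant and steady, so I'd expect any masking to be roughly proportional, shifting concentrations more than the slope. Standards prepared in pre-dose plasma would account for it.

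The sampling is too sparse early on to define CP24's half-life well if it falls quickly, but that cannot undo the contrast. Six days covers about three half-lives of the conjugate, enough for a pilot estimate.

I'd conclude that adding the IgG-binding peptide greatly prolongs circulation in rhesus monkeys, giving an immunoreactive half-life of roughly two days, and that a repeat-dose study is justified. This would not yet establish efficacy or repeat-dose safety, so I'd include plasma antiviral activity and anti-drug antibodies in that study.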